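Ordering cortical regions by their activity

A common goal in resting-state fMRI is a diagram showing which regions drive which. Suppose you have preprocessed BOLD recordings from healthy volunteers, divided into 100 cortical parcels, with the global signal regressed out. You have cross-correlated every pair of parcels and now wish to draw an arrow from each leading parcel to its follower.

Local hemodynamic response timing varies by seconds across cortex, far more than blood arrival does. A BOLD lead therefore most likely marks faster-responding vessels. Even simultaneous triggers produce similar lags, and network signals carry them too, so global regression leaves your arrows biased.

Before that regression, find each parcel's shift τ maximizing corr[parcel(t+τ), gray matter mean(t)]. Estimate pairwise lags from parcel(t+τ), treating the correction as approximate. Findings differ between laboratories, so check that lags under synchronous stimulation correlate with your τ map.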